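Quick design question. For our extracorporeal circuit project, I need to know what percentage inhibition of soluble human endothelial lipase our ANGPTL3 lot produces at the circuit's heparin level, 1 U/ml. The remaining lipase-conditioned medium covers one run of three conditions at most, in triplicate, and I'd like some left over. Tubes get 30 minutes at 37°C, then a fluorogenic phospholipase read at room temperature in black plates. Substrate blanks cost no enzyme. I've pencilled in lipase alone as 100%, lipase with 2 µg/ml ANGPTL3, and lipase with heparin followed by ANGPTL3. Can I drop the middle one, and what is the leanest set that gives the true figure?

We will be reading fluorescence slopes, and the percentage we want is a comparison between two of them that differ only in ANGPTL3, both at the circuit's heparin level. If we simply drop the middle condition, our remaining tubes differ in two things, and anything heparin does to the lipase gets credited to ANGPTL3.

That could matter here, because endothelial lipase binds heparin. We have no cell surface to release it from, but binding could still stabilise it over 30 minutes at 37°C or change its access to substrate. Suppose heparin raised activity from 100 to 140 and ANGPTL3 brought it down to 90. We would report 10% inhibition when the answer was 36%. Keeping all three pencilled conditions would not reveal this, since none contains lipase with heparin alone.

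Once that becomes our reference, do we need either heparin-free condition? Together they would tell us whether heparin weakens inhibition, and whether this lot inhibits without it. But we are asking what the lot does at 1 U/ml, and even a result near zero answers that. We can save the medium.

Cooling for the read affects both groups equally, so it gives us no reason for more tubes. Spontaneous substrate breakdown, or signal from the ANGPTL3 preparation, would distort the ratio, but matched blanks remove both at no cost in enzyme.

We can confidently drop the middle condition, provided we change the reference. Run two conditions in triplicate: lipase with 1 U/ml heparin plus ANGPTL3 vehicle as 100%, and lipase with the same heparin followed by 2 µg/ml ANGPTL3. Subtract matching enzyme-free blanks and calculate inhibition as 100 × (1 − ANGPTL3 rate/reference rate). Six tubes leave us about a third of the medium.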